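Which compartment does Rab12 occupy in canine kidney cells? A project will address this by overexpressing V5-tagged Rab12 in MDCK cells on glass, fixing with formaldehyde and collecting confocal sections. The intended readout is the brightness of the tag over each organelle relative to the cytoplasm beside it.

After background subtraction, let M be the signal bound to an organelle and S the soluble signal in and around it. Formaldehyde retains both, so the measured ratio is roughly (M + S)/S, or 1 + M/S. When S is large, the ratio approaches one despite real binding. Longer exposure scales both terms and cannot help.

This probably explains why overexpressed HA-Rab12 in HeLa cells looks diffuse after direct fixation yet marks the Golgi once the cytosol is removed. That outcome is not uniform across labs, and in MDCK cells it is a prediction to test.

To lower S, give an extra, unfixed coverslip 40 µg/mL digitonin for 5 minutes on ice, in 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate. Wash, fix, and stain for V5 and a Golgi marker beside directly fixed cells.

The algebra assumes that washing leaves M unchanged. If faint, unextracted cells share the pattern, take it as your working localization. If they do not, image live cells before naming a compartment.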